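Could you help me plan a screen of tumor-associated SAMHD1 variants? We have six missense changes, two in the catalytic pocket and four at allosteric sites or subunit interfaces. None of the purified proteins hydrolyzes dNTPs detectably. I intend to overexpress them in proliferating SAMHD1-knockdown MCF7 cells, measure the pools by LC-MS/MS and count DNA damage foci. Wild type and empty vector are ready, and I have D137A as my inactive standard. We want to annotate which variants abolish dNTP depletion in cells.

First, replace your inactive standard with the catalytic mutant D207N, and match its expression to the other constructs. D137A is an allosteric mutant that can still lower dNTPs when overexpressed. If you use it to define inactivity, you could label partly active variants as complete losses. Keep it as a likely intermediate comparator.

Second, make separate predictions for your two groups. The catalytic-pocket variants should resemble empty vector. The four affecting activation or assembly may retain some depletion despite your biochemical results. This expectation rests on thin evidence, and other groups' findings are mixed, so try the controls in MCF7 cells before committing to an effect size.

Third, work out R = (empty vector − variant) / (empty vector − wild type) for every dNTP. A pool halfway between the two controls gives 0.5. That does not mean half the catalytic rate, since the cell is also making and using nucleotides. Obtain error estimates from transfections on different days, and test each variant against both vector and wild type.

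Fourth, make sure D207N comes out close to zero, and check the order of the variants by single-nucleotide incorporation. Resolve any disagreement before annotating them.

Fifth, pursue any variant whose R is convincingly positive. Bring its expression down toward the native level to see whether depletion depends on abundance. Then move it into knockout cells to see whether it needs the endogenous protein that escaped knockdown. Treat both as possibilities to be tested.

Finally, score the damage foci as a separate outcome. A variant can lose a downstream function while continuing to hydrolyze dNTPs, so foci cannot substitute for pool measurements.

Word your annotations narrowly, for example as "retains partial depletion when overexpressed in cycling cells." The same variant might behave differently at its natural level in a tumor or in cells that have stopped dividing.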